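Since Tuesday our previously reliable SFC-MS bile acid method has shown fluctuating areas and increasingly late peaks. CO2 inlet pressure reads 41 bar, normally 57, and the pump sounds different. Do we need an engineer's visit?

Probably not. Your CO2 cylinder has most likely run out of liquid. It holds about 57 bar at 20 °C while liquid remains, and at 41 bar the pump is probably drawing gas, which explains the noise, late peaks and erratic areas. Stop the run and check these in order:

- Weigh the cylinder against its tare, or simply fit a full one of the same grade and withdrawal type. If it was changed around Tuesday, check that the right type was fitted.
- Check whether the cylinder store has turned cold, since a full cylinder gives about 41 bar at 6 °C. If so, let it reach room temperature without direct heating.
- If cylinder pressure is normal but inlet pressure is low, look for a partly closed valve, failed changeover or blocked filter. Frost often marks a restriction or leak. Isolate and vent the line before opening fittings.

Once pressure is back, purge the CO2 pump, equilibrate for 20 to 30 minutes and inject six standards. If retention and precision recover, rerun the samples analysed since Tuesday.

Call the engineer if symptoms persist at normal inlet pressure, as that points to pump head cooling, a check valve or a seal.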